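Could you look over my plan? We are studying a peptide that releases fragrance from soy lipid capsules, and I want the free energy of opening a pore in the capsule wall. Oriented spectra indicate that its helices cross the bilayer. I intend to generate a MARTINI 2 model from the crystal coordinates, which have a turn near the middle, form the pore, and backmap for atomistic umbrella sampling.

Override that turn and assign the whole peptide as helical, since your spectra indicate spanning helices. Even one hinge residue can let chains lodge in the pore doubled over. They persist through backmapping and short atomistic runs, potentially adding tens of kJ/mol to an apparently converged profile. The atomistic chain remains free to bend later. Keep the turn only given evidence of sharp bending inside pores. Experience varies between labs, so count U-shaped and spanning chains before and after conversion and, if affordable, compare a separately reported hinged run.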